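A system keeps changing after its first response, and later changes can erase that response before anyone measures it. Blocking the trafficking protein dynamin in a fly larva's gut hinders fat export, so droplets build up within hours. A day later they have dwindled, possibly because uptake also suffers. Allowing extra time to make sure of an effect can therefore cost you the evidence.

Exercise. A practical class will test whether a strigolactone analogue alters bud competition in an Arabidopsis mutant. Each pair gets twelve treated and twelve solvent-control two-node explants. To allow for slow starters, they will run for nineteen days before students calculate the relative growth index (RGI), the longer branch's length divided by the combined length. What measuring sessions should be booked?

Solution. The nineteen-day allowance resembles the day-long wait in the fly. Decapitation is the trigger, and the length difference between buds corresponds to the stored fat. That difference can vanish by a route peculiar to shoots: in some genotypes, the dominant branch ceases growth and the suppressed bud catches up. If this mutant does so under treatment, RGI will drop towards 0.5, and students could report that the analogue relaxes competition even where inhibition was strong.

An early harvest serves for the fly, but an early RGI is not a validated correction, and treatments may shift the start and duration of growth separately.

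Low RGI supports weak competition only if the buds grew over the same days. Book a short session every day, including weekends. Students should measure both buds, graph each explant's lengths against time, and note whether the second bud passed about 2.5 mm/day only as the first slowed. Have them tally simultaneous, dominant and sequential explants in each treatment before comparing RGI.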